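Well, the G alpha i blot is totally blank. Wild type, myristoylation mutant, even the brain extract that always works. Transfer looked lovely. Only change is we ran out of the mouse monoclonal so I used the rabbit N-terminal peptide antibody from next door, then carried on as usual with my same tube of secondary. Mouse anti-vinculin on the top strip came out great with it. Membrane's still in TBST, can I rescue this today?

Yes, very likely. Your secondary is anti-mouse, as the vinculin strip shows, so it won't detect the rabbit primary. That primary should still be bound, and there is no need to strip.

Rinse in fresh TBST and add anti-rabbit secondary for an hour at room temperature, typically 1:5,000 in blocking buffer for HRP. Wash three times for five to ten minutes and develop, looking near 40 kDa. Next door probably has a secondary they know works with it.

If the brain lane is still blank, reapply the primary for two hours at their recommended dilution and repeat the secondary. Ask which G alpha i isoforms it recognizes, too. A spot of rabbit primary on scrap membrane, blocked and taken through detection, will check the secondary and substrate.

Be careful comparing wild type with the mutant once bands appear. An N-terminal antibody may bind differently because of either the myristate or the mutation, so unequal bands needn't mean unequal expression. If the mutant is strong while wild type and brain stay faint or blank, myristate may be masking the epitope. Find out which residues the peptide covers, though omitting Gly2 doesn't rule this out, and confirm any difference with an antibody against another region, such as your monoclonal if its epitope lies elsewhere.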